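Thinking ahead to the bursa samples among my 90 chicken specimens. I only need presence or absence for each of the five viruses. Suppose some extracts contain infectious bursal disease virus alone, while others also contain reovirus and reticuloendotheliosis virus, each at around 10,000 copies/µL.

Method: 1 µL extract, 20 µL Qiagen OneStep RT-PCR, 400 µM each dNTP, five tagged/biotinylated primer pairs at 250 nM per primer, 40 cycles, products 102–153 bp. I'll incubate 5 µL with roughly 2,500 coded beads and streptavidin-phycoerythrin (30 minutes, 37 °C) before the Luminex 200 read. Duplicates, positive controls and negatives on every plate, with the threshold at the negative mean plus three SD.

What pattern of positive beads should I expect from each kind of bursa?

The mixed extracts put three targets in one tube, so the question is whether one could use up shared reagents before the others amplify. That mainly happens when one starts orders of magnitude ahead. Here each starts at about 10,000 copies and the products are similarly short, so all three should rise within a few cycles of one another, well inside 40 cycles.

The supplies are also adequate. Each primer is present at 5 pmol, capping each product at 5 pmol. Three products of about 130 bp would consume roughly 4 nmol of the 32 nmol of nucleotides. Polymerase becomes limiting only late, when there is already plenty of each product to detect. Each product has its own bead set, and the total biotin presented to the streptavidin-phycoerythrin is fixed by the primers, however many targets amplify. Competition might lower the fluorescence somewhat, but it would have to push a strong signal almost to background to alter a presence or absence call.

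Bursae containing only infectious bursal disease virus should therefore give one positive bead set, with the other four below threshold. Mixed bursae should give three positive sets, for bursal disease virus, reovirus and reticuloendotheliosis virus, with the remaining two below threshold. Duplicates should agree, and the protocol can run as written.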